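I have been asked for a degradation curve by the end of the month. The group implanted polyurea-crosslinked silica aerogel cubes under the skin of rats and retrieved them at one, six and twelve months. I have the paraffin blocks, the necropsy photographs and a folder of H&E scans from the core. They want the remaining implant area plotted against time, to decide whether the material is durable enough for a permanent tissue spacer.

Before measuring anything, I need to ask which slides the core used. This material gets through wax processing and sectioning, then readily falls off poly-L-lysine, silane or Superfrost slides in the early staining baths. If those were used, I expect square holes with perhaps a few scraps. Plotting their contents could make a durable spacer look as though it had dissolved. The remedy is to recut onto egg albumin-coated glass, which can carry the aerogel through H&E and coverslipping.

I will work in this order.

1. I will log each cube's presence, size and condition from the necropsy photographs. A cube that was whole then and is absent from its scan was lost in preparation.
2. I will order fresh 5 µm sections from every block whose scan has gaps, naming egg albumin on the order. I will ask for extras because hard cubes may not cut evenly at first.
3. The case for albumin is slender, so one recut and a section of unimplanted aerogel will go ahead of the others. I will view them while still in wax and again once coverslipped. Anything already missing in wax points to cutting or transfer, and anything that vanishes later points to adhesion.
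4. Once retention is confirmed, I will have the remainder stained. Whoever traces the areas will be told the coating and given the unimplanted control, since stain uptake, knife striations, dark patches and unfocused regions can all occur without implantation.
5. Where a block cannot be recut, I will keep the observations on surrounding tissue and enter the implant area and any torn interface as not assessable. Those entries must never become zeros.

Only sections with reliable retention will go into the curve, and I will show how many were excluded at each time. An empty space alone cannot tell me that anything degraded.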